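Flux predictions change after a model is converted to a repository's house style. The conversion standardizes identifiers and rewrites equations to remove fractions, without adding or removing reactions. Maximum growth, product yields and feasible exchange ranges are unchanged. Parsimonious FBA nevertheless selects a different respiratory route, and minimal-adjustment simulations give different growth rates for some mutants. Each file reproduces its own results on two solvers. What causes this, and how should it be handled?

Removing fractions rescaled some reactions. Multiplying an equation by two halves the flux needed for the same conversion, leaving yields unchanged but halving its cost in parsimonious FBA and linear MOMA, and quartering it in quadratic MOMA. Respiration is particularly exposed because its equations often contain half an oxygen molecule.

Compare the files to find each reaction's multiplier, k. In the converted model, weight absolute fluxes or deviations by k and squared deviations by k squared, and divide the original bounds and reference fluxes by k. The objective values should then match, with any remaining flux differences pointing to tied optima.

Neither scaling is biologically more correct, so base the objectives on metabolite turnover, where k cancels. Split reversible reactions, allowing only one direction at a time, and sum coefficient times flux over the reactions producing each intracellular metabolite. Minimize total turnover for parsimony, or summed absolute turnover changes from the wild type for mutants (Minimization of Metabolites Balance, MiMBl). Check that both files reach the same optimum, and publish the objective and reference fluxes with the model. Agreement doesn't prove accuracy, so test the disputed predictions with measurements or enzyme constraints.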